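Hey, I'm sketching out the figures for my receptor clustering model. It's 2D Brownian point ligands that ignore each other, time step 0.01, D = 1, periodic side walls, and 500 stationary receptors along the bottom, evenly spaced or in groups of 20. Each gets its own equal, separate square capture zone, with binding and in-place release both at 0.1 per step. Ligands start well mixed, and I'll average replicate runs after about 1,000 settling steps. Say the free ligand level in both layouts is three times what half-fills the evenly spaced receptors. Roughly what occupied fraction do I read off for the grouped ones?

The thing to work out is whether grouping can change the balance between binding and release, or only how fast it is reached. Your zones are equal and separate, and ligands are released where they bound, so release simply reverses capture. At equilibrium the free ligand is therefore uniform, and every receptor samples the same concentration. A grouped receptor catches more of its neighbours' released ligands, but it also loses more incoming ones to them, and those effects cancel.

Could 500 receptors be few enough to distort the curve? Finite numbers would matter if receptors were cooperative, or if binding drained the pool and you plotted against total ligand. You have no coupling between receptors, and you're comparing at matched free ligand. What remains is mostly noise, roughly 0.02 in occupied fraction per snapshot and less after averaging, so changing the receptor number shouldn't appreciably move the mean.

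Settling also deserves a thought, since groups draw down their local supply and fill more slowly. Binding and release take about ten steps, while 1,000 steps lets ligands diffuse roughly four to five length units along each axis. That is ample for zones comparable to your step length of about 0.14. Much larger groups could leave a lingering dip, but at this dose each zone starts with roughly three ligands and its receptor needs at most one, so the dip should be modest even then.

You should read off about 0.75 for the grouped receptors, the same as for the evenly spaced ones, since occupancy is c/(c + K) and c is 3K. That is about 375 of the 500. Depending on your update rule, the finite per-step probabilities may shift both values by a couple of percentage points, but you can sketch the two equilibrium curves on top of each other.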